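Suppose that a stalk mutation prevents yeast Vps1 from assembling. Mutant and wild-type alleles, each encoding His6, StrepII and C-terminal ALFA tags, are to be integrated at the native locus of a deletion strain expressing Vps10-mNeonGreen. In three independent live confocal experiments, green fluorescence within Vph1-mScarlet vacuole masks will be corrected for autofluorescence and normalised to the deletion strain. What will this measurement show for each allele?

Let's start with the traffic. Vps10 cycles between Golgi and endosomes, and needs assembled Vps1 to stay in that circuit. Without it, Vps10 ends up at the vacuole. If we allow roughly 10 to 20 minutes per circuit against a 90 to 120 minute doubling time, each receptor has five to ten chances per generation to be lost. Our integrated strains will have reached steady state long before imaging.

Could the signal disappear once it arrives? mNeonGreen matures in roughly tens of minutes or less, and its barrel should outlast the receptor, probably by hours. Its pKa is about 5.7, against a vacuolar pH of roughly 5.5 to 6.2, so we keep about 40 to 75% of the luminal brightness, while tags facing the cytosol stay bright. Erasing a severalfold difference in delivery would require much stronger quenching in the defective strains than in wild type. Trafficking defects tend, if anything, to weaken acidification.

Next we should ask whether the tags disable wild-type Vps1, since its C-terminus lies near the helical bundle that couples GTP hydrolysis to movement. Together they add roughly 4 to 5 kDa to a 79 kDa protein, far less than a fluorescent protein would. Partial impairment is possible, but we would need nearly complete failure to lose the contrast, which is unlikely at native expression.

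Finally, our masks cover vacuoles roughly 1 to 3 µm wide, with resolution around 0.25 µm laterally and 0.7 µm axially. Vph1 still reaches vacuoles without Vps1, so the masks remain usable. Neighbouring endosomes will raise the wild-type floor, while altered vacuole shape should affect mutant and deletion alike.

We therefore expect the stalk mutant to read about 1, like the deletion. Tagged wild type should restore mostly punctate Vps10 and read clearly lower, at a rough guess 0.3 to 0.5.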